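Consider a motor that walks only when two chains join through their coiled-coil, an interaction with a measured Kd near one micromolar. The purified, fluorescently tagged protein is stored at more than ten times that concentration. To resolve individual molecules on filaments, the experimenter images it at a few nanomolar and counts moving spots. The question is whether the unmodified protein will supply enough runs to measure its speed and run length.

Runs come from dimers, whose concentration obeys dD/dt = k_on·M² − k_off·D, where M is free monomer. In the stock, most chains are paired. Dilution makes association negligible without instantly separating them, so the paired fraction relaxes as

f(t) ≈ f_final + (f_stock − f_final)exp(−k_off·t).

An equilibrium calculation gives only f_final, whereas early movies sample something nearer f_stock if dissociation is slow. Kd fixes only the ratio k_off/k_on, leaving that timescale unknown. Therefore keep the stock concentrated, dilute immediately before loading, and count runs over time to learn whether dimers last long enough.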